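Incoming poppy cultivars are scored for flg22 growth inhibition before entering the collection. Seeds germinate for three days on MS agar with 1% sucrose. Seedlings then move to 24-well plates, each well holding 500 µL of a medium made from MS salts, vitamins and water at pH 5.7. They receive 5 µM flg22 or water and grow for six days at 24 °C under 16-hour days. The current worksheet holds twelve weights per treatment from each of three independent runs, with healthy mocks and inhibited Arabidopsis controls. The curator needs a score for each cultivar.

1. Read the treatment recipe. Poppy inhibition can be hidden when the liquid around the seedlings contains 1% sucrose, even while Arabidopsis responds. Here the liquid contains no sugar, and sucrose in the germination agar is acceptable. Score the existing weights as usual, with no rerun in another medium.

2. Confirm the controls. The inhibited Arabidopsis shows that the peptide was active, and the healthy poppy mocks provide a sound baseline. Twelve seedlings per treatment exceeds the minimum of eight, and the independent repeats are already complete.

3. Average the treated and mock weights separately for each cultivar in each run. Cultivars differ in size and growth shifts between sowings, so a shared mock average would mix those differences into the response.

4. Calculate percent inhibition as 100 × (1 − mean treated weight / mean mock weight). This places large and small cultivars on the same scale and gives three values for each.

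5. Report the mean of those values together with their spread. Agreement between runs shows that a response is reproducible. Treat two cultivars as different only when the gap is convincing against the variation between runs.

6. Judge the size by poppy standards. Treated seedlings that are consistently about a quarter lighter are responding normally. Arabidopsis usually shows a larger effect, so its value should not serve as a pass mark.

7. Follow up any cultivar with no consistent inhibition before listing it as insensitive, because weight is an indirect measure of perception. Test its reactive oxygen burst with Amplex Red on roots or luminol on leaf discs. Avoid luminol on whole seedlings, which can overlook a real response.

8. Send the scores to the curator with the recipe and growth conditions, so that later arrivals can be assessed on equal terms. Reproducible differences can be entered as cultivar differences under these conditions.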